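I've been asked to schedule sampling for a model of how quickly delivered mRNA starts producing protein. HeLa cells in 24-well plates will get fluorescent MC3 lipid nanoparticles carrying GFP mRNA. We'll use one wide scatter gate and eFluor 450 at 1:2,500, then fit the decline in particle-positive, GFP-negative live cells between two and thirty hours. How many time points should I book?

Before counting slots, I notice that the fit assumes there is only one way to leave the negative group. If a group includes undetected casualties, it also shrinks as they disappear, and loss gets fitted as conversion. My model could acquire a slow phase of expression that no cell ever goes through.

That is a real risk here. These particles can produce damaged cells with low forward scatter by two hours, and that population can dwindle by thirty. They hold plenty of particles and barely express. The dye passes roughly half as live, perhaps owing to differences in probe entry, while propidium iodide (PI) with Annexin V marks virtually all.

So I'll book five points, at 2, 4, 8, 20 and 30 hours, with extra wells at each for absolute counts and unfixed PI/Annexin V staining. Those staining wells will get unlabelled, non-fluorescent cargo particles if the colours clash. At every point I'll back-gate the GFP-negative cells onto scatter and report the small, stain-positive ones as damaged. Only the main, stain-negative population goes into the fit.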